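Can a tag change your conclusion? In yeast, a mutant cell-cycle protein reportedly worsens defects in finishing mitosis when it carries a detection tag, yet relieves them without one. Nobody knows why the tagged version behaves differently.

Similarly, an overproduced mutant kinase can gather at the tips of cilia when fused to green fluorescent protein, but not when fused to a red one, possibly because the green tag sticks to itself. Both times, a property of the tagged construct is easily credited to the protein.

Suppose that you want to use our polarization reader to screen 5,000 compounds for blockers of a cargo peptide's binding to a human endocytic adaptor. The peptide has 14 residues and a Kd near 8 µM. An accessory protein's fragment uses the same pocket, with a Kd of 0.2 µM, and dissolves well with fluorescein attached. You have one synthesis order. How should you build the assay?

Polarization requires you to modify something, and any addition can alter what its carrier sticks to. Your dye is the counterpart of those tags. It might make the cargo peptide insoluble, wasting your order, although only testing would tell. Weak binding would also demand extra protein, making inhibitors look feebler. Unlike the yeast geneticist, you can't simply drop the label, but you can choose its carrier.

We recommend ordering the accessory fragment labeled and the cargo peptide unlabeled. Check tracer solubility and Kd in plates with DMSO, then start with 40 nM tracer and 0.22 µM adaptor. Titrate cargo peptide to 160 µM as your positive control, requiring a fall toward free-tracer polarization. Cargo-selective blockers may be missed, and hits need confirming against the cargo by pull-down.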